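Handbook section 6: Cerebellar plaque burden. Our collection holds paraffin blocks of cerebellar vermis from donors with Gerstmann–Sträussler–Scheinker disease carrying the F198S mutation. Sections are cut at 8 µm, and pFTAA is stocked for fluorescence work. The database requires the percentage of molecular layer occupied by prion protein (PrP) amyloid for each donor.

The usual approach, thresholding pFTAA fluorescence, can miss these PrP cores entirely and measure surrounding material, probably amyloid-β (Aβ).

1. Locate cores with thioflavin S, because it stains F198S cores that pFTAA leaves dark.
2. Immunostain neighbouring sections for mid-region PrP and Aβ, because thioflavin binds both amyloids. Do this even where tau is absent, since Aβ rims can still occur.
3. Exclude Aβ rims, because they can dwarf the cores.
4. Report 100 × confirmed core area / sampled tissue area, so that only PrP amyloid counts.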